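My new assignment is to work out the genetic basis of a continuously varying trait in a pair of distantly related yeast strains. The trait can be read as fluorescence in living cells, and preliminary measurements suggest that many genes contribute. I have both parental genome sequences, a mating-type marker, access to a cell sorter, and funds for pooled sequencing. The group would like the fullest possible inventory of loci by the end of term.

The main decision is where the weeks go. It is tempting to make spores once and keep selecting the extremes. But those spores inherit long parental segments, and selection responds to the sum of the effects on each. Increasing and decreasing alleles seem to sit together often enough to hide much of a trait. Additional meioses pull them apart and narrow the peaks, whereas additional sorts mostly make visible peaks taller.

So I will cross the parents and sporulate the diploid. Next I will isolate spores, let them mate at random in bulk, and sporulate the resulting diploids, then do all that once more. Cultures must remain large, with no trait selection, lest useful alleles disappear along with their neighbors.

After the third meiosis, I will use the marker to gather more than a million haploids of a single mating type. I will correct fluorescence for cell size and keep roughly 100,000 cells each from the top and bottom 5%. Two further same-direction sorts, each after about 20 hours of growth, would help with weak effects, but they go first if the term runs short.

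Sequencing will cover the high and low pools, along with samples from before and after a mock sort. Each variant's allele-by-pool table gives G = 2Σ O ln(O/E), with O the observed count and E the count expected under independence. Signing G by the frequency difference keeps opposing neighbors distinct. I will smooth it with a tricube kernel across about 40 kb and locate peaks and troughs. Trying absolute cutoffs of 5 and 10, I will estimate false discovery as control calls over experimental calls. An independent replicate should overlap more than shuffled positions do.

The evidence for cancellation is indirect, three meioses may not be optimal, and findings differ among labs. I will process some first-meiosis spores identically to see whether it helps here.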